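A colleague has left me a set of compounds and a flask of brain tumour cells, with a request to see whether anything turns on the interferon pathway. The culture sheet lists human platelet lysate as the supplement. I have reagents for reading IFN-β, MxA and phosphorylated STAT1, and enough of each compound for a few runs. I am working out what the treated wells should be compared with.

Vehicle wells in this medium may not be resting. Platelet lysate can switch on IRF3, IFN-β and MxA unaided, which could mask induction, and signalling survives dilution to 2.5%. I will therefore shift the cells into 10% fetal bovine serum, trying two or three passages first, and keep a lysate flask going. Since the evidence is thin, I will compare my own unstimulated cultures, expressing both against the serum vehicle. Dosing in serum can begin when that baseline is low and steady and added interferon clearly lifts it.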